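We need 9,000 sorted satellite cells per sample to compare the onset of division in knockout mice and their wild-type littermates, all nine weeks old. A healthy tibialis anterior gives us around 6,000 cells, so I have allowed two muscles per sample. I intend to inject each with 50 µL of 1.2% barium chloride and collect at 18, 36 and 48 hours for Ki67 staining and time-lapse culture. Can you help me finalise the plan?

Barium chloride kills satellite cells as well as fibres, and larger injections kill more and make the survivors divide later. At 50 µL your samples would fall well short, and a difference in injury tolerance could masquerade as a difference in activation.

Give both genotypes 10 µL at 1.2%, using a microsyringe and 30-gauge needle along the muscle's length, with anaesthesia and pain relief.

Then redo the budget, because only a third to a half of the cells are likely to remain at 18 hours. A cautious starting allowance is 1,800 per muscle, so you need 9,000 ÷ 1,800 = 5 muscles per sample.

That allowance rests on limited evidence. Replace it with your own low-end yield from a pilot at 18 and 48 hours. For each genotype, divide injured counts by uninjured counts, and examine Pax7-stained sections at several levels for cell loss and missed areas.

Present absolute numbers beside the Ki67 percentages, and take division times from the movies, since Ki67 only marks cycling.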